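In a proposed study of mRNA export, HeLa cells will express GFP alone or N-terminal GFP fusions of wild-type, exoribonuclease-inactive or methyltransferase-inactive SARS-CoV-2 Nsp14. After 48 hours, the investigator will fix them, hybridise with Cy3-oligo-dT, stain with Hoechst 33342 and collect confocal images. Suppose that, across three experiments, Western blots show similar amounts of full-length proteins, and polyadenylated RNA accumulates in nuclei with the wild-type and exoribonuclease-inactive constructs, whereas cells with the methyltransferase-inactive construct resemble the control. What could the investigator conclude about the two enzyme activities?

Starting with the protein, a GFP tag could alter Nsp14's folding or interactions. To mislead here, though, it would have to create an effect that GFP alone lacks and that disappears with a methyltransferase mutation. All three fusions share the tag and are similarly abundant and intact, so that is unlikely.

The mutation could also disturb more than catalysis. Normal full-length protein levels argue against gross destabilisation, although they cannot exclude a subtle binding defect. A second active-site mutant would strengthen the assignment.

Following the RNA, oligo-dT reports where poly(A) tails sit at fixation. Nuclear signal can rise because export itself fails, or because poorly processed transcripts are retained, sometimes with longer tails. This leaves the affected step open, but does not change which construct causes the accumulation.

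The investigator could reasonably conclude that Nsp14-induced nuclear accumulation of polyadenylated RNA depends on an intact N7-methyltransferase site and does not require exoribonuclease activity under these conditions. That supports a methyltransferase-dependent impairment of mRNA export, whether direct or secondary to altered processing. It does not identify the methylated substrate or exclude other exoribonuclease roles during infection, when its activator Nsp10 is present.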